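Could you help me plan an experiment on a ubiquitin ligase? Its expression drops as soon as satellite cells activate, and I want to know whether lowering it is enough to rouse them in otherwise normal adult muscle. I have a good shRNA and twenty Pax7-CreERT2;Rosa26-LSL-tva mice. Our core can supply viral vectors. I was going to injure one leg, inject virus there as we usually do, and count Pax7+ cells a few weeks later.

The most important change is to leave both legs untouched. Injury starts activation signaling within minutes, so you would lose the resting baseline your question requires. People injure first because RCAS favors dividing cells, yet repeated doses through the circulation can transduce enough satellite cells without it. The reason may be that avian retroviruses rely less strictly on mitosis than murine leukemia virus does.

1. Ask the core for concentrated RCASBP(A) with CMV-driven mCherry and U6-driven shRNA, as separate ligase and scrambled stocks.
2. Spend a few mice on a pilot, since the evidence is slim and other groups have had uneven results. No required titer is established. Measure the percentage of all Pax7+ cells that turn red, and choose your dose and number of sections accordingly. Inject TVA-negative animals to assess background, and give EdU during dosing, because cells resting at harvest might have been dividing when infected.
3. Treat the main cohort with tamoxifen, wait three days, and inject virus by tail vein three days running.
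4. Look at a subset at 72 hours. Finding no red fibers supports reading later ones as products of fusion.
5. Collect the others three weeks after their last injection. Fix at once, and image mCherry and laminin alongside Pax7 or MyoD.
6. For each animal, score the Pax7+ and MyoD+ fractions of red single cells. Then divide red fibers by red single cells over entire cross-sections. This activation index captures cells that have fused and partly corrects for uneven infection.

Expect scrambled cells to be above 95% Pax7+ and below 5% MyoD+, with a few red fibers. If their MyoD is high, suspect unintended damage. Against clean controls, a rise in MyoD and in the index argues that the ligase maintains quiescence.

Do not depend on your planned Pax7 count, which can hold steady while cells activate. The labeled cells may also be a subpopulation, so a claim about the whole pool would need a conditional knockout.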